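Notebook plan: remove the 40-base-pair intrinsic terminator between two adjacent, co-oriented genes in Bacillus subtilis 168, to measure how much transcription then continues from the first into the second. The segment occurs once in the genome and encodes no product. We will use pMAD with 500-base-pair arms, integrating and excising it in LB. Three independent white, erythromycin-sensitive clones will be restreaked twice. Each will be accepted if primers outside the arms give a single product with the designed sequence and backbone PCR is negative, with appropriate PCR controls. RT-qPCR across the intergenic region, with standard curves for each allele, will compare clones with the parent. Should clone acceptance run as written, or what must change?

The likeliest wrong clone is a revertant, since pMAD can leave through the same arm it entered and give a white, erythromycin-sensitive colony with the terminator intact. A 40-base-pair difference in a product of over a kilobase could be missed on a gel, but you require the designed sequence. That excludes revertants and also catches errors introduced while building the arms.

A retained plasmid could mislead you if the integrated locus were too long to amplify. However, that clone would have to lose both colour and resistance, pass a controlled backbone PCR and still yield the correct product from outside primers. A mixed colony is similarly unlikely after two restreaks, and appreciable parental sequence would show as overlapping reads beyond the junction.

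I also considered whether the cells might keep a second copy of the segment or acquire a suppressor. The segment is unique and encodes nothing, so there is little reason to expect selection for retaining it. Extra downstream expression could carry a cost, but nothing you describe suggests a severe one in LB. Incidental mutations can arise during the temperature shifts, although three independent clones are unlikely to share one that alters transcription at this junction. Genome sequencing would therefore add little.

Finally, the deletion changes the length and structure of the intergenic template, which could alter amplification efficiency. Your standard curves for each allele address that, and it has no bearing on whether a clone has the right genotype.

Run clone acceptance as written. I am confident that clones meeting these criteria will carry the intended deletion without the vector and will be suitable for comparison with the parent.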